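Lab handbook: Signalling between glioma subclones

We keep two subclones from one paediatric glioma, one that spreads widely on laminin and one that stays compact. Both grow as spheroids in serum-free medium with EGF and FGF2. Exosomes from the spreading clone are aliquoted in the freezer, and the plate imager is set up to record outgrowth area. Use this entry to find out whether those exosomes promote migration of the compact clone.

Include suppression and add-back on your first plate. The compact clone's own exosomes, together with the growth factors, may leave it little room to respond, so active donor material can look inert.

1. Titrate GW4869, a neutral sphingomyelinase inhibitor, on the compact clone, starting around 10–20 µM. Require preserved viability for the full assay, because sick cells also stop moving.

2. Verify that vesicle release per cell drops. Other biogenesis routes persist, so expect a third or more to remain. If no tolerated dose lowers release, this design cannot answer the question.

3. Prepare four groups with equal DMSO, so that each treatment has its control: vehicle with plain liposomes (A), vehicle with donor exosomes (B), GW4869 with liposomes (C), and GW4869 with donor exosomes (D).

4. Give 10 µg/mL exosomal protein from untreated donors at plating and every 48 hours. Maintain the inhibitor so that secretion does not recover.

5. Image daily for up to seven days. Divide each area by its time-zero value to allow for starting size.

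6. Make D − C your primary comparison, since it tests the exosomes when the recipient's supply is low. B − A gives simple addition, and A − C gives inhibition. When inhibition is clear, report (D − C)/(A − C) as the fraction rescued.

7. Test (D − C) − (B − A) across independent experiments to establish whether suppression uncovered a response.

8. Add back an equal amount of the compact clone's own exosomes under inhibition. Rescue alone shows neither donor specificity nor an effect on untreated cells.

9. Consider a mock isolate from cell-free medium for carry-over, a proliferation assay for growth, and lower growth factors for masking. These checks are sensible but unvalidated here. GW4869 alters ceramide metabolism, so follow up inhibition without rescue by RAB27A knockdown.

The evidence for this design is narrow and saturation is unproven, so check the interaction in every new recipient line.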